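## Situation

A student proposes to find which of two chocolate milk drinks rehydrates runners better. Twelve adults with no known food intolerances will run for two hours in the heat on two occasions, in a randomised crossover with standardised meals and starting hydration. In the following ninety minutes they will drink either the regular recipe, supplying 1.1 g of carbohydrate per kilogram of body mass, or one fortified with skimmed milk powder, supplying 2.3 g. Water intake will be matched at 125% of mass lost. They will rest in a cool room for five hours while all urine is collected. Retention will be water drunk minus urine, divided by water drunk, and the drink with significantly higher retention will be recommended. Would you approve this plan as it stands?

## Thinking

What actually gets measured here is urine, since water intake is fixed by design. Low urine means good rehydration only if the water was absorbed and then kept in the body. Could one drink lower urine without achieving that?

Continued sweating would do it, but both trials end in the same cool room, so I expect little difference. Starting hydration is standardised, and the randomised crossover handles individual variation and order. The richer drink probably leaves the stomach more slowly, which delays urine, although five hours should reduce that advantage considerably.

Then there is absorption itself. The extra carbohydrate comes from skimmed milk powder, and I know that this is essentially all lactose. An additional 1.2 g per kilogram is 84 g for a 70 kg runner, on top of the lactose in the regular recipe. That is the amount in roughly 1.7 litres of milk, added within ninety minutes, to a gut that has just endured two hours of running in the heat. Having no known intolerance tells me that these people cope with ordinary servings. It does not tell me that they can digest this load.

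Undigested lactose holds water in the bowel and can cause diarrhoea. That water never reaches the kidneys, so the formula counts it as retained. Worse, a runner left dehydrated conserves water and produces still less urine. The fortified drink could therefore win precisely because it rehydrates badly. Its extra protein and salts might also improve retention genuinely, and urine alone cannot separate these explanations. Weighing the runners would not settle it either, because water sitting in the bowel still registers on the scales.

I cannot be sure that malabsorption will occur, but I think the risk is substantial, and it favours the wrong recommendation. I would not approve the plan as it stands. I would collect and weigh stools, subtracting their water from retention, and follow plasma volume using haemoglobin and haematocrit. A drink should be recommended only if its corrected advantage also shows up in the circulation.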